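Staining whole insect glands should tell us which species store lipid there. Yet one species' gland wall may admit the dye while its cousin's blocks it. Unless you puncture the gland, you can report an evolutionary loss that never occurred.

Feeding can mislead too. A fatty acid freshly mixed into food may fail to rescue lipid-deficient worms although its methyl ester helps, possibly by crossing membranes more easily. Adding a substance doesn't guarantee delivering it.

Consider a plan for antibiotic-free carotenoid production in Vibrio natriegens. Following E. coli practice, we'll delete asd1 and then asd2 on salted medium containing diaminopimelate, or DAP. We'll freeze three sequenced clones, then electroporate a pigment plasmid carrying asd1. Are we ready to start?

We're trusting an essential substance to cross a boundary because it does so in another species, although permeability varies. DAP corresponds to the dye or fatty acid, and if it stays outside, double mutants can't build walls. We'd have nothing to freeze, and would probably fault our technique.

Expect that outcome: on limited evidence, added DAP doesn't rescue this species, perhaps for lack of import. Neither puncturing nor an ester offers an established fix, so change the order. Introduce the pigment plasmid before deleting asd2, with asd1 constitutively expressed and no guide target or homology arms. Use compatible origins and markers, and select for both it and the editing plasmid. Mutants should then survive without DAP, so identify them by flanking PCR and sequencing.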